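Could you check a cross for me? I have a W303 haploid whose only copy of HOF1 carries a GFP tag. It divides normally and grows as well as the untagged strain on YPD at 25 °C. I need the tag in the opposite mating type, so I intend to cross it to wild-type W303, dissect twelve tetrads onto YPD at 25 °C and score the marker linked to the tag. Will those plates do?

Each colony on a dissection plate comes from one spore that managed to grow under the conditions you supplied. That can mislead when W303 spores lack HOF1, because they can all die on YPD at 25 °C while most grow on synthetic glucose medium. Your spores will each inherit either wild-type HOF1 or a tagged copy that already supports normal growth on YPD, so none will lack its function. Dissect onto YPD at 25 °C as planned, score the marker and keep a tagged segregant of the mating type you need.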